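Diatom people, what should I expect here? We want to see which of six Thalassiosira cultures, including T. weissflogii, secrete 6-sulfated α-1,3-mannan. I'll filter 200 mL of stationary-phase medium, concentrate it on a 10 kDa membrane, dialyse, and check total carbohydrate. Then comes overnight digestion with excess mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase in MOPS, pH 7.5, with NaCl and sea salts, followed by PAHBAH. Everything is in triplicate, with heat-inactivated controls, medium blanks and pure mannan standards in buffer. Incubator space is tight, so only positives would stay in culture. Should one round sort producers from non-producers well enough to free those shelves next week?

Your standards will tell you how the enzymes behave on pure mannan in buffer, but the digests that decide shelf space contain six different mixtures of diatom exudate. Dialysis removes small sugars and evens out the salts, and your buffer supplies the ions, so those differences worry me little. Background reducing ends are covered by the heat-inactivated controls, and anything contributed by the medium shows up in the blanks.

What dialysis leaves behind is every other large polymer, concentrated along with the mannan. Diatoms release other sulfated polysaccharides and proteins in amounts that vary between species. These could bind or inhibit your enzymes, and because the sulfatase has to open the way for the hydrolases, blocking that one step could suppress most of the signal. Excess enzyme and overnight incubation help, but the excess is defined against clean substrate. Exudates also differ in how readily they form gels, so one culture's mannan might pass into the filtrate while another's stays on the filter or sticks to the concentrator.

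Either problem could give you three beautifully consistent negatives from a producer. Total carbohydrate would not expose it, since other polymers could account for that reading, and the medium blanks contain no exudate. I cannot say this will happen, but it makes a positive much more trustworthy than a negative, and the negatives are the ones you would throw away.

You can test this within the same round. Split each culture's harvest before filtration, add a modest known amount of pure mannan to one portion, and process both identically. If the spike comes through clearly and the unspiked portion stays at background, you can reasonably call that culture a non-producer of detectable dissolved mannan under these conditions. If recovery is poor, the culture is unresolved and needs repeating with a diluted or further purified extract.

So include the spikes, and next week clear only the negatives that recovered theirs. Any unresolved culture keeps its place until the repeat is done.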